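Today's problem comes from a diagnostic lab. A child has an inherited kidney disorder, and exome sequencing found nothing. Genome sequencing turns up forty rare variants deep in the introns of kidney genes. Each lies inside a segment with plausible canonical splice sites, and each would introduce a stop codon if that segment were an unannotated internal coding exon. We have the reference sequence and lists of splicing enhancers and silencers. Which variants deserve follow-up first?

A quick shortlist based on motifs inside those segments would promote stop codons that never reach an mRNA. A segment can look exon-like simply because its entire intron does. Real exons usually differ from their surroundings, so ask about that first, above all for silencers.

Here is how you do it. Working on the sense strand, drop three bases from each end of the segment. Step twenty bases into the upstream intron and six into the downstream one, then take the next hundred on each side. Scan each piece, one list at a time, counting a covered base only once. Now subtract the pooled flanks' covered fraction from the segment's, and divide by whichever fraction is larger. Two zeros give zero.

Start with variants whose segments come out positive for enhancers and negative for silencers. Be careful with antisense Alus, which need comparing with unspliced Alus, and flag exons under 46 bases or introns under 126. Then look at RNA, because this score can neither establish splicing nor exclude it.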